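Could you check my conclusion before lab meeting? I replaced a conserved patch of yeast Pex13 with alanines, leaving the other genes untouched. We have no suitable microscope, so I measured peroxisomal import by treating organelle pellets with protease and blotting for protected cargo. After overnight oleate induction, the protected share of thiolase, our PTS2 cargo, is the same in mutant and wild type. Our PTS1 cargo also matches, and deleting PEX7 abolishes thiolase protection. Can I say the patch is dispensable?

Your untouched PEX7 gene is the detail that matters. Cells can have enough spare Pex7 to deliver thiolase despite poor recycling, which fools a blot as readily as a microscope. The knockout cannot reveal that reserve.

Retest with Pex7 scarce. In both strains, insert a tetracycline-responsive riboswitch just before its start codon. Induce for 16 hours at 30 °C in rich medium with 2% glycerol, 0.1% oleate and 250 µM tetracycline, treating native-expression and knockout controls identically. Using a small tag verified to preserve function, confirm similar, roughly tenfold reductions. That target rests on limited evidence, so ease the repression if wild-type import fails.

Repeat your protection assay at both levels. If mutant thiolase import falls behind only at low Pex7 while PTS1 import holds, the patch is required when carrier is limiting.

Also locate Pex7 at native expression. Clear lysates at 2,000g, pellet at 20,000g, and compare pellet with total. Mutant enrichment that disappears without Pex18 and Pex21 suggests failed return.

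For lab meeting, say that no defect was detected at native Pex7 and a role remains open.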